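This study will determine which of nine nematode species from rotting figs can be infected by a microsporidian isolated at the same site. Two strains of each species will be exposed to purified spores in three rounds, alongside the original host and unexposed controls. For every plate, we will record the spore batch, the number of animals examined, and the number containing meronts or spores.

We will classify a species as "no infection detected" only after exposure to never-frozen spores plated on the day of purification. Positives from frozen stock will count, but its negatives will be repeated with fresh spores even when the original host is infected. This is because storage at −80°C can abolish infection of marginal hosts while permissive controls still pass. Species infected only by fresh spores will be classed as weakly susceptible. Since evidence for this effect is limited, we will retest one preparation after storage, at the same dose, on the least susceptible strain it infected.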